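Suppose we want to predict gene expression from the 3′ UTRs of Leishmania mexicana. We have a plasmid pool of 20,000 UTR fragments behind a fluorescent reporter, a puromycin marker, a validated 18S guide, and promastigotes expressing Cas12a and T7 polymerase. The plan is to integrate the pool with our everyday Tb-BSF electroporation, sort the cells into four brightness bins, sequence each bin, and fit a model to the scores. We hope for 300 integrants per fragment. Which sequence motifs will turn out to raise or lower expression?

Whether you can answer that is decided on the day of transfection. A fragment represented by two founder cells gets a score that reflects the quirks of those two cells, and deeper sequencing merely counts their descendants again. Your model needs 20,000 × 300, or six million, founders.

An everyday cuvette of five to ten million cells in Tb-BSF supplies a few thousand, even with Cas12a cutting the target. So keep the cutting and make two changes. Use the Lonza Basic Parasite Nucleofector kit, which is roughly twenty times as efficient with an identical pulse, and fill each cuvette with 10⁸ cells. You can then budget on 1% efficiency, or a million founders per cuvette. Divide variants times coverage by cells per cuvette times efficiency, and you get six cuvettes. Buy twelve.

Here is what goes into each one. Heat-sterilize 20 µL of water containing 10 µg of linearized donor and 10 µg of the crRNA template. Collect 20 mL of culture at 5×10⁶/mL, give the cells one Tb-BSF wash, and take them up in 100 µL of kit reagent. Add the DNA, move all 120 µL into the cuvette supplied with the kit, and give one X-001 pulse on a Nucleofector 2b. Let the cells recover in 20–50 mL of medium. Six hours later, start puromycin at 40 µg/mL alongside the drug that maintains Cas12a. Split the culture when it reaches 10⁷/mL, and never carry forward fewer than six million viable transfectants.

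That 1% is a planning figure from a narrow evidence base, and species differ. Check it by limiting dilution, before appreciable growth, first in a single-cuvette pilot and then in the library itself. Take the negative natural logarithm of the fraction of empty wells, divide by input cells per well, and adjust the cuvette count. Finally, compare the pool with the plasmids by sequencing. Then you can sort and look for motifs.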